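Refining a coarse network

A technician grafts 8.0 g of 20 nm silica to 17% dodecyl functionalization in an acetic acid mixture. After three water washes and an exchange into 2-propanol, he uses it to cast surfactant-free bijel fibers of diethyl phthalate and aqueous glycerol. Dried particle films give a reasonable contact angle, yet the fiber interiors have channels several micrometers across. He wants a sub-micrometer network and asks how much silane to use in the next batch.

A quick verdict that the coverage is wrong would discard a suitable recipe and leave the likely cause untouched. Three washes leave the dispersion at about pH 3, and the particles remain weakly charged in alcohol. Raising the aqueous pH can make domains around ten times smaller while scarcely altering the contact angle. Keeping the charge low to speed adsorption sounds sensible, but gives the coarser structure here.

He should therefore keep his dose. Moles of silane equal the target fraction multiplied by silica mass, specific area and silanol density, divided by Avogadro's number. For 0.17, 8.0 g, 140 m²/g and 4 × 10¹⁸ silanols/m², this is 1.26 mmol. He grafts in ethanol, water and acetic acid at 70 °C and performs three rounds of centrifugation and redispersion in water.

Before any 2-propanol is added, he drips in 0.1 M NaOH while following the pH. The working range is 7–8, and 7 is the starting choice for 17% coverage. Above pH 10 the silica would dissolve.

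Two rounds of centrifugation and redispersion in 2-propanol then give a stock at 30–40 wt%. Its particles should be close to their original diameter, with an electrophoretic mobility somewhat more negative than before. He blends them at 16 wt% into a near-critical mixture of roughly 43% 2-propanol, 21% diethyl phthalate and 36% aqueous glycerol (30 wt%) by volume, which he extrudes into toluene.

Confocal measurements must span the full radius, since a fine edge can conceal a coarse middle. Pure hexane may destroy the specimen, so imaging pieces alone go into hexane with 5 vol% pentanol, saturated with cetyltrimethylammonium bromide.

Coverage and pH interact, so he should also cross 13% and 17% with pH 7 and 8. Why ionization accompanies refinement is not established, and further charge may not help. A different silica, liquid system or route to the bijel calls for fresh testing.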